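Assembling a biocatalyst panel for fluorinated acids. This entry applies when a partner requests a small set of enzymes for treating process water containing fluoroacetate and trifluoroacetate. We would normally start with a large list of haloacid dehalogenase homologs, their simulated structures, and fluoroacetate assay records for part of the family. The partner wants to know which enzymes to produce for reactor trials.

The natural first move is to take the smallest halide pockets or the clade around a known defluorinator. Neither substrate-free pocket size nor clade distinguishes the active enzymes, so useful catalysts could miss the panel.

1. Train a classifier on untrimmed sequences of confirmed positives and negatives. Residues outside the active site, including the tail, contribute to defluorination in at least one homolog pair. If the same holds among your candidates, trimming would remove useful information.
2. Compare it with nearest-homolog ranking on withheld clusters, grouping mutants with their parents. This prevents near-duplicates from flattering it.
3. Assay roughly a dozen dissimilar high and low scorers beside positive and negative controls, because a ranking must also enrich for real hits.
4. Start with the classifier if it passes both tests. Otherwise use the baseline if that predicts well, or sample broadly to spread the risk.
5. Confirm hits by ion chromatography with purified protein, which ties the fluoride to the enzyme.
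6. Test trifluoroacetate separately, since cleaving fluoroacetate does not establish that ability. Send each enzyme to reactor trials only for acids it demonstrably cleaves.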